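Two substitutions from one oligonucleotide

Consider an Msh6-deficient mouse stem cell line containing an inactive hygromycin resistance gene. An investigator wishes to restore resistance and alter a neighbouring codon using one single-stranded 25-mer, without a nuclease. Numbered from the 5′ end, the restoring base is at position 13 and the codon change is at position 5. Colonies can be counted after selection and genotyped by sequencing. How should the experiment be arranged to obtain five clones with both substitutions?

Only part of an editing oligonucleotide usually reaches the genome, sometimes as few as eight nucleotides. The first six to eight appear to be removed after annealing by an endonuclease that remains unidentified. A cut between the substitutions discards the outer one while still allowing resistance, so an ordinary backbone yields mostly single edits.

First, make the selectable base at position 13 a locked nucleic acid (LNA), and leave the outer substitution as ordinary DNA.

Second, and most importantly, place three consecutive phosphorothioate linkages immediately 3′ of the outer substitution. For position k, these span k to k+3, which here means 5–6, 6–7 and 7–8. Leave all others as phosphodiesters. Retention can then rise from about one colony in ten to about nine in ten. A block further inward gives perhaps half that retention, probably because cleavable bonds remain beside the substitution. A terminal block gives no gain. A 5′ LNA or acridine can increase colony numbers, but barely changes the proportion of double edits.

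A substitution in the 3′ arm needs different treatment, since that arm appears to be trimmed by exonucleases before annealing. Make the substituted base itself an LNA, and avoid another further out, which can sharply reduce editing.

Third, pilot protected and unprotected oligonucleotides together. Plate generously, because a 5′ mismatch reduces yield even without mismatch repair. Measure resistant colonies per cell and the fraction p with both changes, and compare their product.

Finally, choose n so that Binomial(n, p) reaches five with 95% probability. Sequencing ten colonies covers retention down to 70%. Keep spares.

These expectations rest on one reporter locus and one 5′ position, so measure p for each new design. Do not assume they hold in repair-proficient cells, where the extra mismatch usually causes loss of both changes, or for donors at nuclease-induced breaks.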